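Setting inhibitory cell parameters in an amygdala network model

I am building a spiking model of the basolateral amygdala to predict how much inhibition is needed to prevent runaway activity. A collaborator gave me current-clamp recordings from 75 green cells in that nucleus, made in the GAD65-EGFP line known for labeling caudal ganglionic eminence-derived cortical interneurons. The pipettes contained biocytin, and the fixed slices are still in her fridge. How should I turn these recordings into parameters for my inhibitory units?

The usual first move is to fit all 75 cells and average the parameters. Here that would give you partly pyramidal inhibitory units, because the line's cortical selectivity breaks down in the basolateral amygdala. Something like a third of the green cells there are probably principal neurons.

Ask your collaborator to process those slices first. Accept cells with sparsely spiny dendrites and VGAT-positive boutons as interneurons. Set aside densely spiny, pyramidal-like, CaMKII-positive cells as principal, and mark the rest unresolved. Don't filter on capacitance or spike width, which would also remove large, fairly broad-spiking CCK basket cells.

The evidence for that third is limited, so have her stain sections from several mice for CaMKII and interneuron markers. With p = CaMKII-positive green cells / green cells examined, expect roughly 75(1 − p) interneurons before failed fills. If the recordings yield almost no principal cells, question the classification or sampling.

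Fit the confirmed interneurons, then rerun your stability prediction with the unresolved cells included. Get parvalbumin cell parameters elsewhere, since this line seems to miss them.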